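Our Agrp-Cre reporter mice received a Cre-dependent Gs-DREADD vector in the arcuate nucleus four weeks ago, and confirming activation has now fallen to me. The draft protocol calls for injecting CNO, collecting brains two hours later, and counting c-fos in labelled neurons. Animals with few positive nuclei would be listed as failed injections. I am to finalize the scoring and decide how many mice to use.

A nucleus stains only if the receptor's pathway produces the marker in that cell. In AgRP neurons, Gq signalling yields c-fos with no detectable rise in phosphorylated CREB (pCREB). Gs signalling can do the reverse, even though it promotes feeding for days. Our draft could therefore label every successful injection a failure.

I will delete the exclusion rule and check expression by immunostaining the receptor's tag. My primary score per mouse will be 100 × (pCREB-positive reporter cells) / (all reporter cells), with c-fos secondary.

Freely fed mice will get saline or CNO at 1 mg/kg intraperitoneally soon after lights-on, and reporter-only mice will get CNO. Because hunger itself raises pCREB, a separate group fasted for 20 hours will test the stain.

For 80% power at two-sided α = 0.05, each group needs roughly 16(σ/Δ)² + 1 mice, using a pilot's pCREB difference, Δ, and between-mouse standard deviation, σ. I expect essentially no c-fos difference, but that expectation rests on little evidence, so the pilot will include both stains.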